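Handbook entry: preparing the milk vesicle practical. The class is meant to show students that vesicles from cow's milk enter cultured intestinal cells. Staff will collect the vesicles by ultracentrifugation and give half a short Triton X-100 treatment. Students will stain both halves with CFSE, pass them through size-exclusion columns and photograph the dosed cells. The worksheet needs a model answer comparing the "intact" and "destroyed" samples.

Briefly Triton-treated 231-Br tumor vesicles, prepared this way, still dot cells with fluorescence, without clear dimming. Milk preparations might too, if vesicles withstand detergent or protein aggregates carry dye.

1. Compare both eluates beforehand by particle counting, fluorescence and electron microscopy, because adding detergent does not demonstrate destruction.
2. Image equal volumes on replicate wells beside dye alone, which sets the level a blank must reach.
3. If puncta remain, try stronger, longer lysis and recheck whether it helped.
4. Unless the treated sample passes, drop "destroyed" and make the model answer "cell-associated CFSE-labeled material."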